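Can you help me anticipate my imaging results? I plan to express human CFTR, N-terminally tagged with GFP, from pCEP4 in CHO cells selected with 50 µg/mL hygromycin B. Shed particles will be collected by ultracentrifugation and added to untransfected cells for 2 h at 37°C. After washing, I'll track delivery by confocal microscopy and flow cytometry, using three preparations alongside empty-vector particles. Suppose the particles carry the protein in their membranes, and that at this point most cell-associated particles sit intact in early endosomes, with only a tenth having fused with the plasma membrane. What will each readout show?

Your GFP sits on CFTR's cytoplasmic N-terminus, so it faces the particle interior and fluoresces whether or not fusion occurs. If you reached a wrong answer with clean empty-vector controls, the likeliest step would be equating cell-associated fluorescence with surface delivery. With only a tenth fused, that would overstate delivery roughly tenfold, although your images should reveal the difference.

Acid quenching could also escape those controls, but it would have to remove nearly 90% of the endosomal signal to bring it down to the surface total. Early endosomes are only mildly acidic, at roughly pH 6 to 6.5, and the particle membrane may offer some shielding, so partial dimming is much more likely.

Provided the particles are bright enough to detect, confocal should show mainly intracellular green puncta, with a faint or undetectable plasma membrane outline because the fused tenth spreads over a large area. Flow should show a probably modest shift above empty-vector recipients, combining endosomal, fused and any surface-bound material without distinguishing them. Report that as uptake or cell association. EEA1 co-staining would confirm where the puncta sit, while demonstrating working surface CFTR would need an inhibitor-sensitive current or halide flux.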